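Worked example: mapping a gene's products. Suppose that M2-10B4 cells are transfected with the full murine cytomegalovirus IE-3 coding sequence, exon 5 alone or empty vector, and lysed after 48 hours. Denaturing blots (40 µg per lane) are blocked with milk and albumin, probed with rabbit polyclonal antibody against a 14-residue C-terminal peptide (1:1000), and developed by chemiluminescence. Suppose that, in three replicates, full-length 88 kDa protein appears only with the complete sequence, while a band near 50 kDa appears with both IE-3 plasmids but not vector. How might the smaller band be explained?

Start with what the antibody sees. It recognises the last 14 residues of IE-3, so any genuine product it detects must retain the C-terminus. A protein of about 50 kDa carrying that epitope must lack a substantial part of the N-terminal region.

Polyclonal antibodies can also bind unrelated cellular proteins, so the band's identity deserves a moment's thought. A cross-reacting host protein should, however, appear in the vector lane, which contains the same cells, transfection treatment and protein load. To escape that control, it would have to be strongly induced by both IE-3 constructs and also happen to bind the antibody. An IE-3 product is much the simpler explanation, and three replicates make a stray loading error unlikely.

Next, compare the constructs. Exon 5 alone produces the smaller band without producing the 88 kDa protein. The smaller species therefore needs neither the upstream exons nor the full-length protein as a precursor. Its matching size with both plasmids suggests that it begins at the same point within exon 5.

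Translation from an internal, in-frame AUG would give exactly this pattern. Ribosomes might reach that codon on the long transcript, or on a shorter RNA made from an internal promoter or by cryptic splicing. Cleavage at a fixed site in the exon 5 region could also release the same fragment from both constructs, although it would require an exon 5 precursor that is processed too efficiently to be seen. Mutating candidate methionine codons would distinguish initiation from cleavage. Apparent mass gives only a rough guide to which codons to choose, because IE-3 migrates more slowly than its sequence predicts.

The 50 kDa band is thus best explained as an N-terminally truncated IE-3 product encoded within exon 5, most probably translated from an internal start codon and sharing its C-terminus with the full-length protein.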